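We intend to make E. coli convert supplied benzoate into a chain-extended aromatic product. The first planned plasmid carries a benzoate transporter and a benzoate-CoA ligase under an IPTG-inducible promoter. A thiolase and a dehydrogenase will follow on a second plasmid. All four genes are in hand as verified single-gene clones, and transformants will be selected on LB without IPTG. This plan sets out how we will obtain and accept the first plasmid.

We will add the thiolase and dehydrogenase to the first plasmid in the same assembly. The two-gene version looks easier but may be unclonable. Leaky expression and traces of benzoate derivatives from yeast extract probably lock the small CoA pool into benzoyl-CoA, which E. coli cannot metabolize. The added enzymes make more readily hydrolyzed thioesters, and even slow turnover may match this trace flux.

No intermediate will join transporter and ligase without these consumers. The second plasmid can keep its copies.

Because losing uptake or activation could also relieve toxicity, acceptance will require a correct sequence and two functional checks. We will assay thioester formation. We will also compare growth with a transporter-free control across benzoate concentrations, with and without IPTG. Extra inhibition will indicate uptake, and extra inhibition without IPTG will indicate leak.

Support for this design is qualitative and CoA depletion is inferred, so we cannot calculate how many colonies to screen. To probe the explanation, we can compare recovery of the two-gene version on LB and defined medium.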